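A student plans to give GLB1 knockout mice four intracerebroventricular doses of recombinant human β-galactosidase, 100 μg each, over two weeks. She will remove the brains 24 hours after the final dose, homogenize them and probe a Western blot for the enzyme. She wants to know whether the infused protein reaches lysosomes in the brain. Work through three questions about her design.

Load purified enzyme beside the brain samples, because the interpretation depends on having this precursor standard on the same gel.

**Question 1. What should she compare, and what counts as success?**

She should run equal amounts of protein from treated and untreated knockout brains alongside the standard, then probe with an antibody that recognizes both forms of the human enzyme. Lysosomes process the precursor into a mature form about 20 kDa smaller. A band at that lower position, present in treated brain and absent from untreated brain, indicates lysosomal delivery. A band at precursor size alone would show that enzyme is in the sample without showing that it has been processed.

**Question 2. When can a next-day harvest give a misleading answer about delivery?**

It can mislead when someone gives knockouts a single 100 μg dose and uses X-gal to look for hippocampal neurons on the injected side. Color surrounds vessel-like structures at 3 and 24 hours, whereas neurons stain at 48 hours, so an early section can make a good infusion look unsuccessful. That sequence has been judged from pictures and has not been quantified. Anyone asking that question should plan on 48 hours and first compare two or three mice each at 24 and 48 hours, staining them together with a neuronal marker and with wild-type and untreated knockout controls.

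**Question 3. Does she need to change her collection time?**

No. She is measuring processed enzyme in homogenate after two weeks of repeated dosing, and mature enzyme is present in brain 24 hours after the last dose of exactly this regimen. Homogenizing removes any information about which cells contain it, but her question does not require that information. The delay in neuronal staining gives her no reason to wait or to add a timing pilot. She should collect at 24 hours as planned and read the smaller band as evidence of delivery to lysosomes.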